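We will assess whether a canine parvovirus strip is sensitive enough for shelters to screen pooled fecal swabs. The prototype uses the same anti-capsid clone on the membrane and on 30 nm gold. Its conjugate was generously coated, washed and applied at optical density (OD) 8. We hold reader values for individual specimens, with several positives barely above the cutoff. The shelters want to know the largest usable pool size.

One clone performs both binding jobs, and its detector dose is high. Pooling lowers antigen while leaving that dose unchanged, so conjugate may cover the capsid's epitopes before capture. Neither washing nor the capsid's repeated sites rules this out. Diluting specimens on the present prototype could therefore understate the achievable pool size.

We will first settle the formulation. Conjugates at 0.5, 1, 1.5 and 2 times the minimum salt-stabilizing loading will each be run at OD 0.5, 1, 2, 4, 6, 8 and 10, with volume fixed. We will add loadings if needed to bracket the current coating. Every combination will receive duplicate weak fecal positives and negative pools. The strongest stable condition with clean negatives will advance, and an edge result will prompt a wider grid.

We will check the direction empirically because experience across labs is mixed. Some strips favor OD 0.5, whereas others gain until background stops them around OD 4–6.

We will then compare original and revised detection limits by replicated serial dilution, and recommend the largest pool in which weak positives remain reliably detectable.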